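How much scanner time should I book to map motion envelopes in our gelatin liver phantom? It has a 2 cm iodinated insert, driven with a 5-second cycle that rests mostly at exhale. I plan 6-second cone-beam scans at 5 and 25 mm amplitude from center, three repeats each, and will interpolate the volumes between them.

Before counting slots, consider that your object hurries through much of its range. Positions caught in only a few views reconstruct too faintly to outline, and repetition doesn't remove that bias. Your 25 mm scans may show just the exhale position, making the whole interpolated curve too low.

In lung phantoms, the change is a cliff. A 2 cm target matches the 4DCT maximum intensity projection through 10 mm amplitude, then from 15 mm sits near 1.2 times its static volume, or 40% of the envelope and less. Soft-tissue backgrounds are untested, so you need to locate your own transition.

Book fast scans at 5, 10, 12.5, 15, 20 and 25 mm, with a 4DCT at each, and leave time for finer steps where they diverge. Don't interpolate across that gap, and use the 4DCT volumes beyond it.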